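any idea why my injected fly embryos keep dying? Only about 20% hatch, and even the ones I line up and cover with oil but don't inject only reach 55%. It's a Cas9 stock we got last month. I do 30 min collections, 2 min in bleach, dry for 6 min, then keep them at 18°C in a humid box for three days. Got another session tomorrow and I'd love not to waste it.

My best bet is overdrying, with bleach adding to the damage. Uninjected embryos under oil should hatch at around 80% or better, so fix that first. The stock itself is the other main suspect, as some Cas9 lines hatch poorly.

Today, line up about 50 embryos each as untouched on agar, bleached on agar, and bleached under oil after 0, 3 and 6 minutes of drying. Add untouched and fully handled wild type if you have it. At 25°C they need about 24 hours, so you may get an early read before injecting. Poor hatching in untouched Cas9 eggs points to the stock or unmated females. Otherwise, the step where hatching drops is your culprit, with losses in the undried oil group implicating the oil or glue.

If the results aren't ready, dry for 2 to 3 minutes, counting time spent lining up in air, and adjust using the first slide. Wrinkled or flaccid embryos are too dry, while ones that leak when pierced need another minute. Use 50% household bleach just until the dorsal appendages disappear, usually 60 to 90 seconds, and rinse thoroughly. Let the glue solvent evaporate fully and use only a thin covering of halocarbon oil, since embryos breathe through it.

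Injection is also costing you nearly two thirds of the remainder. Use a fresh, sharp needle, barely enter the posterior, and deliver the smallest visible puff. Spin the mix for ten minutes first, and keep total DNA around 500 ng/µl or less. A buffer-only slide will separate needle damage from a toxic mix.

Your 18°C box is fine, but collect larvae from about 40 hours, twice daily, as they can die in the oil or crawl off and go uncounted. Discard tomorrow's first collection, which contains older, retained eggs.

If the stock is responsible, use young, well-fed, mated flies and inject more. Even 20% of 300 gives 60 larvae, often enough for an efficient guide.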